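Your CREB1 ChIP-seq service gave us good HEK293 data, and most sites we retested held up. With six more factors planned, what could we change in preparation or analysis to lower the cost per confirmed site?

The biggest saving is usually in catching failed IPs before sequencing. Since most of your CREB1 sites held up, I'd keep the core protocol and make these changes:

1. Screen antibodies by ChIP-qPCR at two or three expected sites and two negative regions. Roughly tenfold enrichment is encouraging. If none works, an epitope tag is a good fallback, ideally at the endogenous locus.
2. Prepare two large, independent chromatin batches and freeze aliquots for all six factors. One input per batch cuts twelve input libraries to two, provided treatment and fixation match.
3. Multiplex a pilot at about 5 million reads per library, then take the enriched ones to 20 to 25 million usable fragments. Short reads are sufficient for most factors.
4. Keep both biological replicates and rank sites by IDR, signal and a motif near the summit, so fewer retests are wasted. Shortlist only peaks overlapping public HEK293 or HEK293T DNase sites, since those outside open chromatin often fail validation despite a strict FDR. Skip this filter for pioneer factors, heterochromatin binders or treatments that remodel chromatin.
5. Validate 10 to 15 sites per factor across that ranking, which shows where confidence drops off. For the first factor, add about ten excluded peaks to check what the filter loses.

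Check ENCODE and ChIP-Atlas before ordering anything, because HEK293 is heavily covered and some factors may need only confirmation. CUT&RUN can be cheaper still at 5 to 10 million reads, but pilot it against your CREB1 data first, as optimisation could consume the saving.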